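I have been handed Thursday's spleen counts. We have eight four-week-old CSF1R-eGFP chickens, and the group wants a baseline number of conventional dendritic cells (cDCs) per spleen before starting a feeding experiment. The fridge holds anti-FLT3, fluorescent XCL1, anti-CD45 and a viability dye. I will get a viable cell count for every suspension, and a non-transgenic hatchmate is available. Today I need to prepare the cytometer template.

The usual start would be to select green cells, but that would cost me about 20% of the cDCs. Those cells have normal surface CSF1R despite showing little or no eGFP. I need a total, so the reporter must come last.

I will take broad leukocyte scatter, singlets, live cells and CD45-positive cells. Viability matters because XCL1 sticks to dead cells. Everything remaining goes onto a plot of FLT3 against XCL1 binding, where the FLT3-high XCR1-positive cluster is my population. I need a tube lacking only XCL1 for the XCR1 boundary, and I will cut FLT3 at the bottom of the bright cluster.

My number per spleen is (cluster events ÷ live singlet events) × viable cells recovered.

Afterwards I can describe eGFP within the cluster, with the hatchmate setting the boundary. If I see no dim minority, I will check for an inherited gate or threshold. That 20% is thinly supported and comes from slightly younger birds, so I will measure each bird's own fraction.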